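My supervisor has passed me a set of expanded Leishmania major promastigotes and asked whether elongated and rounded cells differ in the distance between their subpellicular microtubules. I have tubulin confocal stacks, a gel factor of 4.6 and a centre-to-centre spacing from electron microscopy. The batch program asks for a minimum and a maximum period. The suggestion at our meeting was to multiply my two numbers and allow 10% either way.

That multiplication assumes the corset swells just as the gel does, which I can't take for granted. Structures in a single cell can expand differently. In T. brucei, the corset appears about sixfold expanded while the gel and axonemes indicate about 4.7-fold, a mismatch well beyond 10%. I can't borrow that factor either, since expanded L. major periods run larger, roughly 310–470 nm, and may shift with protocol.

So I need a survey first. I'll choose about ten level patches close to the coverslip, covering both cell shapes, and make average projections of the corset layer alone. I'll inspect their Fourier transforms at right angles to the microtubules, starting at 0.8–2 times the prediction and widening if a band touches the edge. The reciprocals of each dominant band's frequency limits give its periods. On inverse transformation, keeping the band should keep the stripes, and excluding it should mostly remove them.

The program's limits will surround the measured mean and cover both shapes. I'll compare measured periods and list period divided by native spacing alongside 4.6.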